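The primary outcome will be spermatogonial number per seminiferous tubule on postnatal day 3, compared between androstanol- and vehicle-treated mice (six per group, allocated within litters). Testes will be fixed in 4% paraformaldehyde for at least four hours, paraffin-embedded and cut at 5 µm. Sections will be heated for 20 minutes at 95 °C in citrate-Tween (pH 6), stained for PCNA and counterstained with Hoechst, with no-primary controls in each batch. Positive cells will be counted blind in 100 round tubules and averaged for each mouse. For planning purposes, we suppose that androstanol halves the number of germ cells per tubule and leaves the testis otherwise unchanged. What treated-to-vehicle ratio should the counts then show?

Imagine we finish with clean no-primary slides, crisp nuclear staining and almost no difference between groups, even though germ cells really have halved. Where could we have lost the effect? Our control shows that the signal depends on the primary antibody, but it cannot tell us which cell types we counted.

PCNA marks proliferating cells. In an adult tubule, Sertoli cells have stopped dividing, so positive nuclei are essentially germ cells. On postnatal day 3, Sertoli cells are proliferating vigorously and greatly outnumber the germ cells, which are only just resuming their cycle. Most of our positive nuclei will therefore be Sertoli cells, and some germ cells may be negative.

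Let's put rough numbers on that. A cross-section might contain 20 to 25 Sertoli cells, with ten or more positive, and one or two positive germ cells. Ten plus two becomes ten plus one after treatment, giving 11/12, or 0.92. Even to reach 0.6, we would need germ cells to supply 80% of the control count, which is implausible at this age.

We should therefore expect a ratio of roughly 0.9 to 0.95, easily mistaken for no effect with six mice per group. To recover the true 0.5, we should stain for a germ cell marker such as DDX4 or TRA98 and count those cells per round tubule. SOX9 can confirm that Sertoli numbers are unchanged, and PCNA can serve as a co-stain for proliferation within the identified germ cells.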